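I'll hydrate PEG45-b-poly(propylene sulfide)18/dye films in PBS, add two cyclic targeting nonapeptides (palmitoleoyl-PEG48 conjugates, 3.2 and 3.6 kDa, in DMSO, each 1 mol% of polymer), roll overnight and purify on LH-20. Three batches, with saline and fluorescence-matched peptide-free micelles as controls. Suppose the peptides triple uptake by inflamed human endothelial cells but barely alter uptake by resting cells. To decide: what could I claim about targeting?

What I ultimately count is dye, so I'll follow it. On hydration it enters the poly(propylene sulfide) cores, stays on the glass or remains free. LH-20 should retain free dye and DMSO while micelles pass, and fluorescence matching compensates for unequal recovery.

The conjugates could insert, remain dissolved or form their own aggregates that coelute. Could those carry the extra signal? They amount to roughly 2% of the polymer mass, with little hydrophobic volume, so they should hold little dye, and overnight mixing favours insertion. Leftover free peptide would more likely compete than increase uptake.

At the cells, dye could leak into membranes, or inflammation could increase general endocytosis. Both also apply to peptide-free micelles, and peptide-induced leakage large enough to triple the signal should show in resting cells too. After washing, the remaining fluorescence can include both surface-bound and internalized material.

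I would claim that adding the peptide conjugates preferentially targets these micelles to inflamed human endothelial cells in vitro, tripling uptake measured as cell-associated fluorescence. Assigning that to particular sequences or receptors would take scrambled-peptide or competition controls, and the result does not establish that both peptides are needed or that targeting holds in vivo.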